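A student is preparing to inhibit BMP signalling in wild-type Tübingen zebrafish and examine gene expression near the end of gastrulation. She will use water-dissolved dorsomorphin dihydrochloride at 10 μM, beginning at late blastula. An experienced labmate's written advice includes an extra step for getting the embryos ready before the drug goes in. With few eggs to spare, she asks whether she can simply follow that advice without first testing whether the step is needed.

The step is to remove the chorions, and she can adopt it without a preliminary comparison. Under exactly her conditions, dechorionated embryos become moderately dorsalized. Embryos that keep their chorions show a far smaller effect, so the convenient practice of dosing eggs as they are collected risks a misleading negative.

The shortfall in intact embryos is less definite than the activity in dechorionated ones, and its cause is unsettled. The chorion could hinder the drug, or the removal procedure could heighten sensitivity. Neither doubt affects her choice, because she will be using the condition that is known to work. The procedure has five steps.

1. Make a 10 mM solution of the salt in water, and keep it in aliquots at −80°C.
2. Remove the chorions before treatment begins. Use the same technique and handling for the drug and control groups.
3. At late blastula, add 10 μL of stock per final 10 mL of embryo medium, giving 10 μM. Add 10 μL of water to the equivalent control dish.
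4. Leave the embryos in these solutions until 85% epiboly, and then fix them.
5. Stain some from each group for aldh1a2 and cyp26a1 by in situ hybridization. In dorsalized embryos, strong aldh1a2 reaches towards the ventral midline and ventral cyp26a1 is missing. Judge cyp26a1 by that ventral domain alone, since the margin and anterior neurectoderm also express it.

The final step is the ordinary confirmation that a treatment has worked, and it can run alongside her other stains. A separate comparison of intact and dechorionated siblings, each with drug or vehicle, becomes worthwhile if she needs to retain the chorions or changes formulation. She should not assume that earlier exposure, added DMSO or a higher concentration would replace removal.

For the present experiment, she should dechorionate every embryo, dose at 10 μM, and spend her eggs on the biological question.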